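This method is for assessing the serum stability of a chemically modified aptamer before developing it further.

A test in one serum can make the same molecule look either durable or fragile. For RNA aptamers heavily modified with 2′-O-methyl and 2′-fluoro groups, half-lives in vitro differ more than tenfold between mild and reactive human sera. Molecules that last a day in mild serum, including an approved drug's oligonucleotide, are half gone within minutes to a couple of hours in reactive serum. A day in mild human serum or mouse serum can also hide a severalfold difference between aptamers. Attaching polyethylene glycol (PEG) does not ensure protection.

Serum nucleases degrade even heavily modified aptamers, and more nuclease activity shortens the half-life. Differences between sera could come from the donors, or from processing, storage or contamination.

Check whether your result depends on the serum. Incubate the candidate and a reference aptamer in duplicate at 37 °C in your usual serum and at least three separate, identically handled human sera that have not been heat-inactivated. Measure the full-length fraction on a denaturing gel at 0 and 15 minutes and at 1, 4 and 24 hours, and estimate each half-life, giving a lower bound when more than half remains.

The reference shows whether rapid decay is peculiar to your candidate. Choose one with similar chemistry and matching PEG status. For a candidate without PEG, one option is the non-PEGylated oligonucleotide of pegaptanib. That drug is injected into the eye, so outlasting its oligonucleotide does not establish adequate systemic stability.

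If half-lives differ severalfold between sera, the first thing to try is keeping the panel, reporting each serum separately and seeing whether the candidate's ranking against the reference holds throughout. If they agree, your usual serum represents that panel and is reasonable for routine testing, although a rarer reactive serum remains possible. Matching lower bounds show only that the molecules last a day, and cannot rank them.

Run the same inexpensive check for other aptamer chemistries, pooled serum or plasma. Before paying for a redesign on the strength of one reactive serum, see whether the rapid decay recurs in freshly collected samples, including one from the same donor if possible. Measure circulation time separately in vivo, since it also depends on clearance.

By default, compare several human sera with a reference alongside before accepting or rejecting a candidate, and move to a single serum only once they agree.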